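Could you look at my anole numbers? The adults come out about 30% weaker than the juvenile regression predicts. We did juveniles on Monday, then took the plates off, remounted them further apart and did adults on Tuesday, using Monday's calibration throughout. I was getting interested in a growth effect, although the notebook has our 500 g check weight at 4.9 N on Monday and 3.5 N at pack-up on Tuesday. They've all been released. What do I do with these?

The adult deficit is almost certainly a calibration shift. Your 500 g weight should read 4.9 N, and 3.5 N is 29% low, which accounts for essentially the whole effect. Remounting the plates probably changed the leverage on the sensor.

Multiply Tuesday's forces by 1.40 (4.9/3.5), keeping the raw values. This assumes that sensitivity changed at remounting and then held steady, so check the unloaded baselines for a zero offset and plot adult residuals against testing order. A trend or step would suggest something loosened during the day, making a single factor unsafe.

If the rig is still in Tuesday's configuration, leave it untouched and hang several weights spanning the adult forces at the bite point. A straight line with a slope near 0.71 confirms the correction and gives you a better factor. If it has been dismantled, rebuilding both spacings is a useful, though weaker, check. Should the readings prove unstable, analyse juveniles and adults separately and treat the adult values as approximate.

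Report the correction in your methods. I'd let the growth effect go, since any small remaining offset is confounded with day and plate spacing. You can still compare log-log slopes between the groups, because a constant multiplier doesn't change them. Next time, recalibrate after every remount and mix ages within days.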